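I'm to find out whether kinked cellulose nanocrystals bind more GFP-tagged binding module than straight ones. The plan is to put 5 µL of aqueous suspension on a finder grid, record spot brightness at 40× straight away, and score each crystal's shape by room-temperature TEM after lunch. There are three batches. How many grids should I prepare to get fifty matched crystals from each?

That depends on matches per grid, and my only means of recognising a crystal is its position. Between the two pictures, the water leaves. A shrinking film drags loose objects along and gathers them, so I could credit one crystal's brightness to another, or score two stuck together as a kink. Extra grids would only repeat the error. Drying first is no escape, since GFP then dims sharply.

The crystals need holding in place before either picture, and gelatin is known to do that while leaving them bright and visible in TEM. I'll mix labeled crystals at 0.002 mg/mL with an equal mass of 2% gelatin, hold at 45 °C for 15 minutes, and cool. Then I'll apply 5 µL, blot after 2 minutes, image promptly, and dry without washing or staining. I'll set the grid count from how many single crystals on a pilot grid keep the same neighbors in both images.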